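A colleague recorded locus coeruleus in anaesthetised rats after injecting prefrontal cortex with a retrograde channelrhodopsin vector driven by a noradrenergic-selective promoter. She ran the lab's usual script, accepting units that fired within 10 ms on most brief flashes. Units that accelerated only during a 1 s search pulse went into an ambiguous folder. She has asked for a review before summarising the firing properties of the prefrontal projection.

Such a mixture of fast and slow responses arises when slowly charging neurons carry different amounts of opsin. Approximately, latency = −τ ln(1 − ΔV/(IR)). For a time constant of 36 ms, a resistance of 220 MΩ and a 10 mV gap to threshold, a 300 pA photocurrent needs 6 ms, while 60 pA needs 50 ms. Retrograde labelling makes small currents common.

Her ambiguous folder therefore probably holds labelled cells. Excluding them can cost a third to a half of light-excited units and favours strong expressers. The cutoff is meant to exclude indirect excitation, yet these neurons appear to inhibit their untransduced neighbours. She should proceed as follows, piloting and then fixing the repeats, spacing and threshold.

1. Verify that expression is limited to dopamine β-hydroxylase-positive cells. If it is not, retain strict timing.
2. Search with light and record two minutes of baseline. Look for broad spikes and a burst followed by a pause after contralateral hindpaw pinch.
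3. Present ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart, waiting longer if firing has not recovered.
4. Tag every unit whose count rises consistently over the preceding second (paired permutation test, p < 0.01) and whose evoked waveforms match spontaneous ones. This change matters most.
5. Score unchanged or inhibited units as untagged when nearby responses confirm illumination, remembering that they may still project to cortex. Keep ambiguous for poor isolation, inconsistent responses or doubtful light delivery.
6. Present twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability without withdrawing any tag.
7. Look for unresponsive units beside tagged ones, which argue against heating or arousal, and test opsin-free animals for artefacts.

The loss estimate is rough, the evidence on neighbours comes from young rat slices, and other labs' findings are mixed. She should check that the approach holds in her animals by collision testing, especially where a unit's identity is critical.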